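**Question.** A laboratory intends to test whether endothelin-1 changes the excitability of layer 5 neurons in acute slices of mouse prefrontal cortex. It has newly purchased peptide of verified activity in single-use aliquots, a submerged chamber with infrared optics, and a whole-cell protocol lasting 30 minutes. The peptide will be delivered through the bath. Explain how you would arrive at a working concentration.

**Model answer.** The usual concern with a peptide is degraded stock, but verified, single-use aliquots deal with that.

More important is that every cell type in the sample will be exposed, with no tolerated dose yet established. As dose or duration grows, a treatment can undermine the system needed to show any response, and this gets counted as selective suppression. In cultured sensory neurons, days of expressing a fragment that displaces a scaffold protein reduce survival, so dying cells are easily scored as specifically unable to start an axon.

Here the measurement relies on a mechanically quiet slice, and endothelin-1 is a powerful vasoconstrictor. In amygdala slices, 1 nM or more contracts the remaining vessels, destabilizes recordings, probably by pulling on the tissue, and extinguishes spiking. Cortex may behave similarly, in which case picking the most effective dose would exaggerate or invent neuronal inhibition.

I would therefore choose by the vessels' response, and never accept total silence as evidence of neuronal signaling. From a 100 nM dilution, I would add 25, 50 or 100 µL to 50 mL of bath, giving 50, 100 and 200 pM. Using a new slice each time, I would image a large local vessel before and during application. The working dose is the highest with no narrowing, no tissue shift and series resistance within 15% of baseline for 30 minutes. The amygdala suggests about 200 pM, where firing is partly reduced, but both the limit and the direction of effect need measuring in cortex.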